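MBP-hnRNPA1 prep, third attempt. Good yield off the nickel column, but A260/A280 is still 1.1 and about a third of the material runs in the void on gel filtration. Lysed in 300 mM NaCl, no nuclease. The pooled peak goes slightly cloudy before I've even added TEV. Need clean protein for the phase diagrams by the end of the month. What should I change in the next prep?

Remove the nucleic acid early. Clean protein should have an A260/A280 near 0.6, and bound RNA probably explains both the void peak and the cloudiness.

1. Lyse in 50 mM HEPES pH 7.5, 1 M NaCl, 20 mM imidazole, 5% glycerol and 1 mM TCEP, with protease inhibitors. Add a salt-tolerant nuclease and 5 mM MgCl2 for 30 to 60 minutes. Ordinary Benzonase needs about 150 mM salt, so with that, digest first and then add salt. Avoid RNase A if you'll add RNA later.
2. Wash the nickel column with 20 volumes of 1 to 1.5 M NaCl, until A260 flattens.
3. If the ratio exceeds 0.7, dilute to about 100 to 150 mM NaCl just before loading onto heparin, and elute with a gradient to 1 M.
4. Run gel filtration in 500 mM NaCl, discard the void, and keep the pool below about 2 mg/mL until needed.

Meanwhile, check the cloudy pool under a microscope. Droplets that clear with salt indicate condensation, while persistent clumps suggest aggregation, which calls for lower concentrations and overnight expression at 18 °C. Run a gel too, since a clipped tag can also cause clouding.

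If RNA persists, precipitate it from the lysate with about 0.1% polyethyleneimine in 1 M NaCl. Given your deadline, try salvaging the current pool with nuclease and heparin in parallel.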